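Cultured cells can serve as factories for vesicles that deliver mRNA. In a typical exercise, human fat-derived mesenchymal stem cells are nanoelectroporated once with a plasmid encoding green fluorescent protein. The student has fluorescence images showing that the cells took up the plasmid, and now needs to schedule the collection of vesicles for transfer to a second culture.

Vesicle mRNA can peak as early as cellular mRNA, around 8 hours, then fall rapidly while expression persists. Particle release peaks later, around 12 hours. Bright cells and plentiful particles therefore cannot establish that loading continues.

Harvest successive 4-hour fractions from poration through 32 hours, measuring vesicle transcript copies and particle numbers in each. Pool from the beginning, tracking total copies and copies per particle, and stop when additions mainly contribute particles. The first 16 hours make a reasonable trial window, but evidence is limited, so follow your own measurements.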